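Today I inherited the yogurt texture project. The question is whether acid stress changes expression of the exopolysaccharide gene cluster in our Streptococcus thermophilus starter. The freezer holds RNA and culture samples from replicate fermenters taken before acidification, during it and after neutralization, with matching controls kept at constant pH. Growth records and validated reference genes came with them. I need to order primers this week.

Most people would order one pair, probably for the priming glycosyltransferase, and let it speak for the cluster. I can't justify that. Internal promoters, early termination or uneven RNA decay could leave it flat while other transferases drop and export genes climb.

So the primer order is the decision that counts. I'll list every gene with its role and put an amplicon inside each, then run all the time points. Polymer per cell and growth rate go on the same time axis, allowing for a lag.

Once efficiencies prove close to 100%, I'll take ΔCq as target Cq minus mean reference Cq. Control ΔCq minus acid ΔCq gives each gene's log2 fold change. I won't average genes, because opposite responses would cancel. I'll fit ΔCq on gene, treatment, time and their interactions, with random effects for fermenter and RNA sample. Terms containing both gene and treatment test disagreement.

They may all agree, as little is known about how often clusters split. If so, I can describe a cluster-wide response. Otherwise I'll report each gene and say which follow the polymer.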